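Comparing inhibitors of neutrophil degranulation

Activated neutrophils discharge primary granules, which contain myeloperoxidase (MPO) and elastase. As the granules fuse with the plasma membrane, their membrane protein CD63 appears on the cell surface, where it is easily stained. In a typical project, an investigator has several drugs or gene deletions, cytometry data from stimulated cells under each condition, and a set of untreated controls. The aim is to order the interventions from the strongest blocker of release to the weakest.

Such an ordering requires a measurement of what the cells secrete. Other vesicles also carry CD63, and interventions affect that traffic unequally. Blocking one pathway may abolish MPO release while leaving roughly half the CD63 signal, whereas blocking another reduces both together.

Each intervention also needs its own baseline, because impaired kinase signaling can lower CD63 on resting cells. Suppose controls rise from 100 to 500 units and treated cells from 50 to 450. The increases are identical, yet a shared baseline gives 12.5 percent inhibition.

The procedure is as follows.

1. Pilot the stimulus and use its variability to set replication. MPO may only double.
2. Prepare unstimulated and stimulated wells for every condition, vehicle included, with equal cell numbers and exposure times.
3. After stimulation, chill and centrifuge the plate. Store supernatants with protease inhibitors at −80°C.
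4. Assay MPO by ELISA, starting near 1:30 to 1:50 and adjusting to fit the standard curve.
5. Stain unpermeabilized pellets for viability, a neutrophil marker and CD63, recording intensity and percent positive. Exclude toxic conditions, in which MPO escapes from dead cells.
6. For each readout within each experiment, calculate percent inhibition as 100 × [1 − (treated stimulated − treated unstimulated) / (vehicle stimulated − vehicle unstimulated)].
7. Order the interventions by mean MPO inhibition across at least three independent experiments, counting differences within noise as ties.
8. Present CD63 inhibition alongside, with resting CD63 relative to vehicle and each condition's fold rise. Where baselines differ, measure total CD63 in permeabilized cells.

When the readouts conflict, conclusions about release follow the cargo, ideally confirmed with elastase. Particulate stimuli also call for an uptake check.

The mismatch is thinly documented, so its size cannot serve as a correction factor. Brief drug exposure may also move baselines less than deletion does. CD63 alone suffices when mobilization is the question, or once it is shown to follow cargo for the treatments and stimulus in use.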